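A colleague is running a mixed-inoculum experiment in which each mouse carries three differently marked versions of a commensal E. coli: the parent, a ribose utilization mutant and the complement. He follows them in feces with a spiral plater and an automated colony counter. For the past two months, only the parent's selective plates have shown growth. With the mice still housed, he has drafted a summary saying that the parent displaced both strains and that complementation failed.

Count all three strains in separate gut segments from every mouse before claiming displacement. Sharing a host and automating the counts do not change the fact that feces measure shedding. A strain can go unseen there for months while gut contents hold 10 to 100 times the fecal detection limit, and a complement can resemble its parent internally.

At a common endpoint, take final feces and the contents of the proximal small intestine, ileum, cecum and colon without carryover. Weigh, homogenize, dilute and plate each on all three selective media. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (volume deposited in the counted area × sample mass). Substitute one colony for each limit.

Compare the mutant and complement with the parent within each segment, keeping counts paired by mouse. Verify colonies that were missing from feces, and assess rescue separately for shedding, load and location.

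Evidence for hidden carriage is thin, so these plates must show whether it occurs in his mixture. Until then, the summary can claim only shorter detectable shedding.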